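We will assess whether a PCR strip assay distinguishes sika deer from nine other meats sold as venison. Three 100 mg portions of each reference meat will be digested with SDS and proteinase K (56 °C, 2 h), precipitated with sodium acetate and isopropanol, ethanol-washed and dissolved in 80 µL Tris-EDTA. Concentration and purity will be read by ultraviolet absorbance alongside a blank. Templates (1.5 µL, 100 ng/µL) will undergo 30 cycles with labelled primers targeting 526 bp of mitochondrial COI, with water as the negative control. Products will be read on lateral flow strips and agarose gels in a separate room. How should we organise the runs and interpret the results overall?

The strip captures product carrying both primer labels, while the gel shows whether that product is the expected 526 bp. A positive therefore needs a test line, a control line and the matching band. A strip without a control line is invalid, and a test line without the band suggests primer dimer or product below the gel's detection limit.

Run three coded batches, each containing one portion of all ten meats and a water control, and keep movement one way from setup to detection.

A trace absorbance reading in the blank is ordinary instrument or buffer background and needs no action. To cause false positives, it would have to represent amplifiable deer DNA in shared reagents, which would also turn the other meats or the water positive. Clean negatives rule that out.

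If all three sika portions are positive and the other 27 portions and water are negative, conclude that the assay distinguishes sika from these nine meats at 150 ng input. One species repeatedly positive indicates cross-reaction, while a positive water control means repeating that batch.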